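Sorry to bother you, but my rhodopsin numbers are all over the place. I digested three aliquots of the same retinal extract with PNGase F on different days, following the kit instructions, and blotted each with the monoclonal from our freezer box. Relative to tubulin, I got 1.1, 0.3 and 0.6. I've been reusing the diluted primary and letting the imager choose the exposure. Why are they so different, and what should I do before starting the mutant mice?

The blotting is the likeliest source of the scatter. Reused primary changes in strength, and automatic exposure changes the ratio whenever rhodopsin and tubulin are imaged separately. Either band may also be outside its linear range, so ratios from separate blots aren't directly comparable.

The other strong suspect is the kit's heating step, usually 95 to 100 °C. Rhodopsin aggregates when boiled, leaving a variable amount of monomer. Check your existing images for dimers, ladders or signal near the wells. Incomplete digestion is less likely and would leave a band just above the deglycosylated monomer, calling for more enzyme or time.

If you have leftovers, run all three digests in duplicate on one gel with fresh primary. Agreement points to the blotting, while persistent differences point to sample preparation. Look up the clone too: 1D4 binds the C terminus and is a good choice, whereas an N-terminal antibody spanning Asn2 or Asn15 may lose signal even if it doesn't need the glycans, since PNGase F converts those residues to aspartate. If yours binds there, compare it with 1D4 on digested and undigested extract.

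For the repeat, skip the boil. Denature in the kit buffer at room temperature to 37 °C for 30 minutes with protease inhibitors, add the NP-40 before the enzyme because SDS inhibits it, and digest for about two hours at 37 °C beside a no-enzyme control. Don't boil in loading buffer either. Run a twofold dilution series from roughly 0.1 to 5 µg of retinal protein, using fresh primary and fixed, unsaturated exposures. Rhodopsin is so abundant that tubulin may be too faint at a suitable load, in which case use a sensitive total-protein stain.

Start the mutants once three independent preparations agree within about 20%. Put both genotypes and a pooled wild-type reference on every gel. If you only need abundance, you can probably omit PNGase F altogether.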